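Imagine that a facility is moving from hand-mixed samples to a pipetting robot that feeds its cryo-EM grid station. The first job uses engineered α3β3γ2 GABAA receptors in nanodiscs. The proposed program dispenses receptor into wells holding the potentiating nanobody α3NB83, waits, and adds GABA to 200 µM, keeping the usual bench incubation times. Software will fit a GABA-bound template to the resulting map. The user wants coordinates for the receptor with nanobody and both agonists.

**1. Which line of the program most needs changing?**

The order of dispensing does. Have the robot incubate receptor with 200 µM GABA and afterward deliver α3NB83 to 5 to 7 µM. The nanobody binds in this order too, and both pockets show GABA. As drafted, the program makes the same mixture that, prepared by hand, gives one closed pocket with no visible agonist, despite the nanobody binding elsewhere. A tilt of the β subunit that shuts the pocket ahead of GABA is the favored explanation, although ligand that enters and resolves badly has not been ruled out.

**2. Why is a good template fit insufficient, and what should the user inspect?**

The backbone can match well, with the loop C lid closed, in a pocket lacking GABA density. The software could thus retain an unsupported ligand. The user should note each subunit in contact with the nanobody, even marginally, and concentrate on the pocket of the contacted β subunit. They should adjust the contour until one GABA is strong, then move to the second site at that setting. If both are clear, both ligands stay. Any ligand without density comes out, though a small occupied fraction could go unseen.

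**3. What if the facility wants to keep preloading nanobody, or run other binders?**

The effect is not established for other binders, and either choice calls for a binding measurement. From one preparation, dispense replicate wells in both orders, plus controls for a silent binder and nonspecific binding. Use the same agonist with a radiolabel, reproduce the grid concentrations and timing, and read without washing. If binder-first wells repeatedly bind less, as little as about half, occupancy is really reduced and agonist should go first. If they match, review map quality before labeling any pocket empty. Where background demands less agonist, keep close to saturation, and do not assume a deficit transfers to grids. For the current job, program GABA first and confirm each site by eye.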